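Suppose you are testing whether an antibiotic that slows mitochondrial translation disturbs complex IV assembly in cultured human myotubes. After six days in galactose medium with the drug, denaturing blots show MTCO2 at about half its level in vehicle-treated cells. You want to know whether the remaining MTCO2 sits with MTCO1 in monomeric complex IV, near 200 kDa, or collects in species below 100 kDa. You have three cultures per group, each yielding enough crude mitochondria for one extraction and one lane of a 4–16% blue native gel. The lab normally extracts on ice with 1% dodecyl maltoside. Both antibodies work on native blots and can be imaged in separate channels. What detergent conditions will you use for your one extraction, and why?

The distinction I need is between MTCO2 in a roughly 200 kDa monomer and MTCO2 in species below 100 kDa. Dodecyl maltoside normally leaves complex IV intact while releasing most of it from supercomplexes, which gathers the assembled enzyme into the band I want to measure. Digitonin would preserve those larger associations and spread an already halved signal over several bands.

The antibody will show wherever an accessible MTCO2 epitope ends up after extraction. A small species could therefore be either an unassembled module or a piece knocked off by detergent. However, MTCO1 and MTCO2 share an extensive interface in the core, and cold dodecyl maltoside is much more likely to remove peripheral subunits than to separate them. The vehicle lanes will show the background breakage. Enzyme made under the drug could be unusually fragile, but slower translation should mainly reduce subunit supply, so that possibility does not justify an untried extraction.

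Treated cultures might yield less protein and so receive more detergent per milligram. Halving MTCO2 does not mean that total crude mitochondrial protein has halved, though, and adjusting the extraction volume removes the difference.

I also wonder what could hide or mimic the signal. Free MTCO2 carrying detergent and dye should stay on a 4–16% gel in an ordinary run. Coomassie can interfere with fluorescence, and epitopes can be masked, but both antibodies already work on native blots. An MTCO1 intermediate running close to the monomer could mislead me with a single channel, whereas separate channels let me see whether MTCO2 coincides with it. Since epitope exposure may differ among species, I will read the distribution relative to vehicle. An empty lower region would mean no accumulation, although unassembled MTCO2 might still have been made and degraded.

I will extract all six samples with the usual 1% dodecyl maltoside on ice, for the lab's normal time. My one precaution is to measure protein first and scale the volumes so that every sample has the lab's customary detergent-to-protein ratio. I am quite confident that this will distinguish monomer from small species, though three cultures per group could miss a subtle shift.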